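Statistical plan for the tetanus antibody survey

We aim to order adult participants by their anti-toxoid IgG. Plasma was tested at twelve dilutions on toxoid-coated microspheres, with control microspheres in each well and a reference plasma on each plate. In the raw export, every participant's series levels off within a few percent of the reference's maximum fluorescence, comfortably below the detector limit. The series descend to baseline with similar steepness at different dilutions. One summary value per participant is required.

We will report conventional EC50 titres. Midpoints can misrank plasmas whose plateaus differ greatly, since they omit height, but these raw curves all reach the same maximum. Their horizontal position therefore carries the difference of interest. After subtracting the control signal, we will fit signal = Bottom + (Top − Bottom) / (1 + (d/EC50)^slope), with d as the reciprocal dilution and one Top per plate. We will inspect the residuals, express each EC50 relative to its plate's reference, and order participants accordingly, with larger values indicating more binding antibody.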